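A library of *Trichoderma* fungi whose germlings all resemble the parent seems to contain no improved enzyme secretors. Yet better clones can emerge after days of induction, probably because their advantage counts only under a heavy workload.

Likewise, an *Aspergillus* mould lacking the regulator LaeA still makes certain compounds on rich medium, possibly by another route, but loses them on leaner medium. In both cases, easy conditions disguise something important.

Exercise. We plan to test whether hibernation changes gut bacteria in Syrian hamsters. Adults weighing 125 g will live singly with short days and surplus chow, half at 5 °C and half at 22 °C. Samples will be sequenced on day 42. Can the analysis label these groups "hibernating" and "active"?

Solution. The labels assume a response without the demand that elicits it, and such responses tend to stay weak or absent. Surplus chow matches the light workload and the rich medium. Most "hibernators" will never have been torpid, so real effects of torpor will be missed.

Food shortage shortens this species' wait from about three months to one. With approval and daily checks, follow three weeks of cold and short days with 10 g, 5 g and then 3 g daily, clearing hoards and starting at 115–135 g. Expect onset near day 31, and assign labels from temperature records. Since diet also alters gut bacteria, sample rationed animals before onset too. If that cannot separate the effects, keep normal feeding and allow over three months.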